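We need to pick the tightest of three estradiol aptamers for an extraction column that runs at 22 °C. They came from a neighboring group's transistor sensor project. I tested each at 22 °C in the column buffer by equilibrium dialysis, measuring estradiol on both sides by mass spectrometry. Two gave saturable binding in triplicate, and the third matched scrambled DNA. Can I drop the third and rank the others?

Your dialysis measures bound estradiol whether or not the DNA changes shape. On a transistor, an aptamer can go silent or reverse sign with temperature while still binding, apparently because its refolding changes, and that calls for comparisons at several temperatures. Your readout has no such blind spot, and you tested under column conditions, so go ahead. Subtract free from total estradiol in the DNA chamber, fit bound = Bmax·c/(KD + c) against free concentration c, and take the candidate with the lower KD. Drop the third.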